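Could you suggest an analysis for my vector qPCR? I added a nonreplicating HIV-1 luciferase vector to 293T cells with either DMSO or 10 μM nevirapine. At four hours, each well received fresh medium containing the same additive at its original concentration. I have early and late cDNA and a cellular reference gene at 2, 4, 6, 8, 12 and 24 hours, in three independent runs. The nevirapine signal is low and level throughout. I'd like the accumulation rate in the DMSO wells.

You can use the standard background-corrected time course. A medium change complicates timing when it is meant to release a nevirapine block, because synthesis can stay suppressed after the drug is withdrawn. Your replacement medium contained the original additives, so the treated wells stayed blocked and the DMSO wells were never paused. Nothing here depends on a restart.

1. Convert Cq values to copies using each assay's standard curve, and use the reference gene to express them per cell.
2. Read the low, level nevirapine signal as an effective block. It estimates background, such as DNA carried in with the vector.
3. Subtract that signal from the DMSO value for the same time, amplicon and run.
4. Plot early and late products against time since vector addition.
5. Fit a slope over the roughly linear rising part of each curve, leaving out any plateau or decline.

Report the mean slope and its spread across the three runs, in copies per cell per hour, and state the interval you fitted. Your existing controls are sufficient for this question.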